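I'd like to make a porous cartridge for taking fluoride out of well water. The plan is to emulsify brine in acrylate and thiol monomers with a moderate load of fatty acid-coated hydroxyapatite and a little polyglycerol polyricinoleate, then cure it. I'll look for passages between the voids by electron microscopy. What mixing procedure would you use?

Begin with only the particles as stabilizer, and shake in two of three brine portions. Add the surfactant, diluted in thiol, then shake in the remainder. This gives a stable emulsion with connected voids. Limited evidence says that putting surfactant in at the start prevents stability, and leaving it until the end seals the voids. Labs report differing outcomes, so try all three timings with identical dose, dilution and shaking, and image the fractured foams. Build the cartridge using the simplest one that resists separation and leaves windows.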